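A biochemist whose transporter stops without calcium, and restarts with it, naturally assumes calcium regulation. Yet in negatively charged vesicles at low salt, this can happen even with the protein's calcium sensor removed. The membranes probably just need doubly charged ions, and magnesium serves equally well.

A fly geneticist may likewise blame a silenced gene when an energy sensor becomes active in neurons. But a silencing RNA aimed at nothing can also activate it, possibly by occupying the silencing machinery. Flies expressing no such RNA cannot reveal this.

The mechanisms differ, but in both cases a property common to a whole class of agents is mistaken for something special to one.

**Worked case.**

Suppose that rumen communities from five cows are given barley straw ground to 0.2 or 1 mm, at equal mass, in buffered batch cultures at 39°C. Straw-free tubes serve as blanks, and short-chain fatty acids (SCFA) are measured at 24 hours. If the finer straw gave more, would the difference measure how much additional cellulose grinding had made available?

Straw also belongs to a wider class, that of suspended solids. Its digestibility corresponds to calcium sensing or gene targeting, while its surface is the generic property. Assigning the entire difference to cellulose could overstate what grinding unlocks.

In gut cultures, particles with no food value can increase SCFA modestly, and smaller ones increase it more, even over 24 hours in 5% glucose. Results differ between laboratories, so the rumen needs its own check.

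Run washed beads of both sizes at several masses from 0 to 500 mg per 2 mL. Magnesium can simply replace calcium, but beads cannot simply replace straw, because the culture would starve. Feed bead tubes and particle-free controls identical glucose, then compare the size effects of beads and straw at similar surface area.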